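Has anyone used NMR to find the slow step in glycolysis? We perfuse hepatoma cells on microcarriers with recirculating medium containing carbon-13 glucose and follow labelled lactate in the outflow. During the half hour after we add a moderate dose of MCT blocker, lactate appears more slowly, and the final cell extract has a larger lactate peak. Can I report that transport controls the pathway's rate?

You can't yet, because NMR shares the ambiguity of any lactate assay. Trapped lactate may eventually push efflux back up, and slight cell acidification from the blocker or recirculated medium can itself brake glycolysis. Run overnight while following intracellular pH, and measure permeability by rapid lactate removal from matched cells loaded with pH dye. Transport control is supported if late flux drops proportionally with permeability while intracellular pH stays put. Test your own cells, as reports vary. Expect substantial compensation in pancreatic cancer lines, sometimes persistent decreases in breast cancer and osteosarcoma, and inhibition by lactate in mouse T cells.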